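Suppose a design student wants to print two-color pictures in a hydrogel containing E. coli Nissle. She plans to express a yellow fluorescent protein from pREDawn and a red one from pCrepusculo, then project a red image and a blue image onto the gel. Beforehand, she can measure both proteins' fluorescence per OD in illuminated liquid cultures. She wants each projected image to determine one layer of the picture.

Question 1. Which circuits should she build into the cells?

She should use inverter-free pREDusk in place of pREDawn, keep pCrepusculo, and limit blue to moderate levels, as very strong blue may trigger either red circuit. Red will switch yellow off, so she must invert that image and allow for a roughly sevenfold lower maximum. In strain CmpX13, with YPet on pREDawn and DsRed on pCrepusculo, DsRed per OD is lower without red light than with it. This isn't established for Nissle, but it could print one image into both layers.

Question 2. Why would red light affect the blue circuit, and does the answer change her choice?

The cause is unsettled. The cI repressor in pREDawn's inverter is highest without red and might suppress the partner. Alternatively, heavy expression under red might raise the partner's signal through growth or plasmid copy number. Inverters don't always interfere, since pAurora has one and leaves pREDusk unaffected. Both explanations lead her to pREDusk.

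Question 3. How should she check the strain, and when could she keep pREDawn?

She should read both reporters per OD over a grid of red and blue intensities, from zero to her working maxima. She can pulse 624 nm and 463 nm light together, 20 seconds on and 180 seconds off. A time-averaged 8 µW/cm² of red is about enough to activate pREDawn fully. The grid reveals crosstalk but cannot explain it.

If she needs pREDawn's brightness or red activation, she should run its grid in triplicate. If red shifts the partner, she should repeat separately with empty pREDawn-MCS and empty pREDusk-MCS. A shift that vanishes with both calls for trying lower pREDawn output and retesting. One that remains only with empty pREDawn implicates the inverter, though not necessarily cI, and calls for pREDusk. One that remains with both points toward the light or shared sensor.

She should print with pREDusk unless she needs pREDawn and each reporter follows only its own color with it.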